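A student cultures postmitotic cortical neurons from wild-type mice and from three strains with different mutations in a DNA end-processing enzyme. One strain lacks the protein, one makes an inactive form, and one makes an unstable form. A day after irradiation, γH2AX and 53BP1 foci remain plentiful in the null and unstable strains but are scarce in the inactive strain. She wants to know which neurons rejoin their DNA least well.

**Can she conclude that the inactive strain has the mildest defect?**

She cannot. That assumes all strains flag their breaks equally. The two markers depend on shared signaling, so both may be lost in a single genotype without rejoining. An inactive enzyme might even obstruct backup repair and do more harm than a missing one.

**What should decide the order?**

She should perform neutral comets on all four genotypes, taking particular care to include the apparently recovered one. In three or more independent cultures, she samples before exposure, immediately afterward and at 24 hours, with foci at the same dose. Setting apoptotic comets aside, she subtracts the sham mean tail moment from the irradiated value. The largest excess at 24 hours marks the most residual damage.

**How should she read the inactive strain's comets?**

Lasting tails, backed by fragments after premature chromosome condensation, would mean breaks that foci missed. Absent tails would mean only that any remaining damage is below detection. Support for such reversals comes from a narrow setting, so either outcome is possible in neurons.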